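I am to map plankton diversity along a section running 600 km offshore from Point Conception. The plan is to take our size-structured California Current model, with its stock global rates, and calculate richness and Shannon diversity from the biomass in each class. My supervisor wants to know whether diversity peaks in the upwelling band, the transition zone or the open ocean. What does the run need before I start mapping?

Shannon diversity is built from biomass shares, so a good chlorophyll map won't vouch for it. I need to look at how our grazers behave at low food. When they all share a refuge, at least one model of these waters makes diatoms its smallest biomass pool, and pushing a shared threshold up to 1 mmol C/m³ doesn't rescue them.

So I'll start by holding inshore group biomass up against microscopy. If diatoms are too low, I'll give each grazer its own cutoff, T = 0.012·V^0.27 mmol C/m³ for volume V in µm³, which hands that model's coast to diatoms. Available food X becomes preference-weighted total prey less T, never below zero. The saturation and refuge factors become X/(X + k)·(1 − exp(−ΛX)), with our existing half-saturation k and Λ = 1 m³/mmol C. Everything else stays put.

The cost matters for my maps. I should expect fewer zooplankton classes, mostly nano- and microzooplankton, and still no giant diatoms. I'll compare both runs with field data on diatoms, chlorophyll, grazer sizes and grazer-to-phytoplankton carbon. If the new one holds up, I'll map phytoplankton diversity from it and take large-zooplankton diversity from net surveys.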